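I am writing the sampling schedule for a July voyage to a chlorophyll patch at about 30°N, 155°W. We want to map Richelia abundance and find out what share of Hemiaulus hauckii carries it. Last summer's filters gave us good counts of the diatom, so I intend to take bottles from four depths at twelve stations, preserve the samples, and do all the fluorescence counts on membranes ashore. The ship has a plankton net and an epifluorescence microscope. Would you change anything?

Score the symbionts aboard in living, lightly crushed cells on glass, and rely on the membranes for host abundance. In these blooms Richelia may fluoresce chloroplast red, and filters can conceal essentially all of it. Preserved samples cannot be assumed to rescue the count later.

1. Tow the net gently at each station and mount fresh material in seawater.
2. Choose cells across many chains and count them while whole.
3. Press the coverslip and tease out the contents, since intact cells reveal only some symbionts.
4. Use fluorescence optics that let red through. A trichome ending in a heterocyst makes the host positive, whether red or orange. Note colour and heterocyst number, and keep unreadable cells out of the denominator.
5. Multiply hosts per litre from the bottles by the positive fraction and by heterocysts per positive host, noting that this assumes constant ratios with depth.

Nearly universal occupancy and roughly two heterocysts per cell would be plausible. The evidence comes from one region, though, so measure your own ratios, and compare filters, whole cells and crushed cells at the outset and in each new water mass.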